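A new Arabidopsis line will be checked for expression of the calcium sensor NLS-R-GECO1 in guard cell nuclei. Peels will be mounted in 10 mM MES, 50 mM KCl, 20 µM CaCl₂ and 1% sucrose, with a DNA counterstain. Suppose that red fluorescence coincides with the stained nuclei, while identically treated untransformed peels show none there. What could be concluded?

Chloroplast autofluorescence is the customary concern, but it would appear in the untransformed peels too.

A subtler issue is that the mounting medium may stimulate what the sensor detects. An active background conceals a treatment's effect whenever that effect is measured against it. In these cells, 20 µM CaCl₂ provokes nuclear calcium fluctuations even with 50 mM KCl, which is why response measurements need a baseline without added calcium.

This question, however, involves no treatment and no baseline. The nuclei may well flicker, but calcium can brighten the sensor only where the sensor is present. The result would show that the line expresses it in guard cell nuclei. Mount in full buffer as planned, photograph both channels, and keep the positive plants.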